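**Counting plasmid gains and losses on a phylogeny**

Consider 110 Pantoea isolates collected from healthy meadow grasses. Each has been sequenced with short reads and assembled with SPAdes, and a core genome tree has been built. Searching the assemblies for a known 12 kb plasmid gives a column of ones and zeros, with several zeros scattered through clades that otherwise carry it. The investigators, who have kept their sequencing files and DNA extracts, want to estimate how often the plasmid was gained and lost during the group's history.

Verify the zeros against the reads before fitting any model. A false zero inside a carrier clade looks like an evolutionary loss, so a handful can dominate the estimate. Standard SPAdes assembly can create such zeros by dropping a plasmid entirely, even from deep data capable of reconstructing it. The final graph shares the contigs' simplification history and may be equally blank. Think of a few plasmids in a hundred as a loose guide only, since the evidence is narrow and this plasmid may behave very differently.

Apply the following procedure to every zero, including those that fit the tree neatly.

1. Join the plasmid reference to the isolate's assembly and map the trimmed reads to the combination. Sequence common to both can then be recognized as ambiguous.
2. Divide covered plasmid bases by plasmid length to obtain breadth. Divide median plasmid depth by median chromosomal depth to obtain relative depth. These checks have not been formally validated, so calibrate them on confirmed carriers and negative controls.
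3. Change the zero to a one when breadth is nearly complete and depth is typical of carriers. Coverage of mobile elements alone does not qualify. Very low relative depth may indicate contamination or a small carrying subpopulation.
4. Run plasmidSPAdes and search its output, above all when mapping is positive or the reference is distant. Consider other assemblers or k-mer settings as well. An empty result cannot confirm a zero, because plasmidSPAdes overlooks plasmids at chromosomal depth.
5. Test unresolved isolates by PCR on the extract that was sequenced, and code them as unknown in the meantime.

Retain a zero only when adequately deep reads lack plasmid-specific coverage, and define it as "not detected in the reads". Then reconstruct gains and losses by parsimony or a two-state likelihood model. Interpret losses on terminal branches cautiously, since plasmids can also disappear during culture, extraction or library preparation.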